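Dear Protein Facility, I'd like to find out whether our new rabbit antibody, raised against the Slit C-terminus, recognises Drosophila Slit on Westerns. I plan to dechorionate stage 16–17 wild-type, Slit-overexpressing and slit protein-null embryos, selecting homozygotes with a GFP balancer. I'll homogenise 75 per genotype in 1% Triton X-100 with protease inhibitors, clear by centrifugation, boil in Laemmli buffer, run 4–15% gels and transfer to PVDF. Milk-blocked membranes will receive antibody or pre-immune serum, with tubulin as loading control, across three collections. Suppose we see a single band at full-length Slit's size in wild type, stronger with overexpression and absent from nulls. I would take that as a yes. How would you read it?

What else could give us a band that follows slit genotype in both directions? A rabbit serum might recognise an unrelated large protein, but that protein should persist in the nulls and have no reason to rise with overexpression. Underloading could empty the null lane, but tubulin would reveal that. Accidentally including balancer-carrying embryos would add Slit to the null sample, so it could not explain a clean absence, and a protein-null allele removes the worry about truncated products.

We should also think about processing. Some Slit is cut in two, and our antibody might be expected to show the smaller, C-terminal piece as a second band. Would its absence count against the antibody? How much of that piece reaches the membrane depends on cleavage, turnover and extraction. Slit associates with extracellular matrix, so a fragment could be discarded with the Triton pellet even while full-length protein is recovered. Detection of this fragment varies between labs, and we would have to check our own recovery before saying anything about how much Slit is cleaved.

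Here we are asking only about recognition, and uncleaved Slit carries the C-terminus, so it is a legitimate target. Losses during extraction or transfer could weaken its band, but they would not plausibly create one of the right size that vanishes in nulls and strengthens with overexpression across three collections. The pre-immune serum also checks for reactivity that the rabbit already had.

We can therefore go ahead as planned and read that result as a yes: the antibody recognises Drosophila Slit on Westerns.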